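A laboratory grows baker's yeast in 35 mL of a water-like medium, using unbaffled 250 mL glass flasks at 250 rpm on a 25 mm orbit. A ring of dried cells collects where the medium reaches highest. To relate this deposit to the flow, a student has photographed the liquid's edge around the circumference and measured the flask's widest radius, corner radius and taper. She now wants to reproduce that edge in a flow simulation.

The modelled base must meet the cone tangentially. For maximum inner radius R, corner radius r and cone angle α from vertical, continue the corner arc through 90° + α, ending at height r(1 + sin α) and radius R − r(1 − cos α). Stopping at 90° leaves a kink. Although the wall moves less than a millimetre, the simulated crest and tail can drop by up to about 15 mm, with a false shoulder at junction height. Contact angle, surface tension and the unresolved water film matter little. How the error varies with shaking conditions is uncertain, so run both shapes to gauge yours.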